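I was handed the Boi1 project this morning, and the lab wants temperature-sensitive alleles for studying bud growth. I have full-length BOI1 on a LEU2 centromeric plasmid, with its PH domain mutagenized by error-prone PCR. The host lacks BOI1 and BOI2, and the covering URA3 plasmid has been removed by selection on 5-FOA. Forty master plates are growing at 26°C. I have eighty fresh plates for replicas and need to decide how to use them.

My reflex is to put forty at 26°C and forty at 37°C. But Boi1 pocket mutants can fail at 35°C and grow fairly well at 37°C, possibly because heat boosts PI(4,5)P2. I would score those as healthy and never see them again.

I will pour forty more plates and replicate to 26, 35, and 37°C. If I cannot, my one warm set goes to 35°C. That preference rests on a few full-length Boi1 alleles in one background, so I would rather have both sets to compare.

On day two, I will pick colonies that grow at 26°C but are missing from either warm replica. Then I will spot them with wild type at 26, 30, 35, and 37°C, checking each shelf with a thermometer. I will repeat any reversal, record all four scores, and assign each allele the temperature where it does worst.

For alleles that rebound, I will compare Mss4 overexpression with empty vector at that temperature. Rescue by this PI(4,5)P2-producing kinase would support the lipid explanation without settling it.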